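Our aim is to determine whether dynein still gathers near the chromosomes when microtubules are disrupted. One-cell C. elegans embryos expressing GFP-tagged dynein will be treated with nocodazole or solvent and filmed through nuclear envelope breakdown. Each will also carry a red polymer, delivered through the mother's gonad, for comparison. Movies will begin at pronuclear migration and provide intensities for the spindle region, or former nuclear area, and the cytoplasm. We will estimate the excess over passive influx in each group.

Polymer chemistry will take priority over size matching. Dextrans of different sizes all become concentrated in this region after breakdown, so a dextran denominator could falsely suggest that dynein enrichment is absent. We will use nonreactive polyethylene glycol (PEG), which appears not to concentrate there. Because that behavior is not widely confirmed, we will require tracer-only embryos under both treatments to show initial nuclear exclusion and a final region-to-cytoplasm ratio near one. Once PEG is steady, enrichment will be dynein's region-to-cytoplasm ratio divided by PEG's. Any large correction will prompt retesting of the tracer.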